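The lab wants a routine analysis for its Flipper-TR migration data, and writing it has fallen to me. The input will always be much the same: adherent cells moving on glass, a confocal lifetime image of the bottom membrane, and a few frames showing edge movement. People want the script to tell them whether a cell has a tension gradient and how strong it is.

An edge-minus-centre score would flag almost everything. Retracting and actin-arrested edges also carry a 1–2 µm fringe of long lifetime, probably from free membrane, which reads about 0.25 ns above the adhered surface. The signal I want is no larger, but it extends much farther, falling almost linearly for at least 10 µm behind a protrusion.

So the script will label front and rear from motion, then build lifetime profiles in 0.5 µm steps of distance d from the nearest edge. Wherever the pooled rear profile stops falling, likely 2–3 µm in, becomes the cutoff for both ends. From there to 10–12 µm, or an earlier plateau, it will fit τ(d) = a − G·d, with one window for all conditions. I expect G around 0.01–0.02 ns/µm in persistent movers.

Because this window is unbenchmarked, the output should include the rear slope, which ought to be near zero, and G refitted from 1 µm deeper, which ought to agree. For simple asymmetry, I'll offer front minus rear using matched 10 µm deep regions, whose fringes roughly cancel.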